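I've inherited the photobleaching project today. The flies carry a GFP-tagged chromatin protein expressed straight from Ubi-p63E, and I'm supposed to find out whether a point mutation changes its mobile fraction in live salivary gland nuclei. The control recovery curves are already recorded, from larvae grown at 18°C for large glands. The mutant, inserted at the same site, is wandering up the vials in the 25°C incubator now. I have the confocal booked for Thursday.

I can't simply reuse those controls. Ubi-p63E may give more protein at 18°C, the reverse of what I expect from GAL4/UAS, and a surplus could fill binding sites and inflate the mobile fraction. The evidence only covers co-expressed MSL1 and MSL2 at 86Fb, so I'll check ours by blotting control glands from independent rearings at both temperatures against twofold dilutions. A normalized cold-to-warm ratio consistently above one would mean extra protein. Above all, I'll record both genotypes after rearing at 25°C with equal copy numbers, even if Thursday slips.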